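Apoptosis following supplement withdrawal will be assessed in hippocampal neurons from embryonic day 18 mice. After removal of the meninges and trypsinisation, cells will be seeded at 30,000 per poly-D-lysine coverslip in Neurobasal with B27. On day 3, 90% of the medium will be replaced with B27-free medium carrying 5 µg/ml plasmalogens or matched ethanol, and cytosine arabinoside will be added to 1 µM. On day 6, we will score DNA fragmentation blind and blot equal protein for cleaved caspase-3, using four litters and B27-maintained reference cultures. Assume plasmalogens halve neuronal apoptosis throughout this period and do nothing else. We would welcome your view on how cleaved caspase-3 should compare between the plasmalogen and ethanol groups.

If your blot missed real protection despite good controls, I would first suspect the source of the signal. Cytosine arabinoside kills dividing glia, and a lysate cannot distinguish their cleaved caspase-3 from the neurons'. That background would have to rival the neuronal signal to obscure much of the difference. However, E18 hippocampal cultures in serum-free Neurobasal, with meninges removed, contain few glia, and much of that death should precede day 6. I would expect only slight dilution of the effect.

I would next consider timing, because cleaved caspase-3 is transient and dead cells detach. If nearly all ethanol-treated neurons had died early, the protected cultures could show more cleavage at harvest. But you retain a tenth of the original medium, making gradual loss more plausible, and equal protein loading largely corrects for differing survivor numbers. With apoptosis halved throughout, the difference should persist at harvest.

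You should therefore see less cleaved caspase-3 with plasmalogens, roughly half the ethanol level or a little above, alongside less DNA fragmentation. The B27-maintained cultures will probably be lowest. Pool several coverslips per lane, since 30,000 cells yield little protein, and quantify the 17/19 kDa bands within the linear range.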